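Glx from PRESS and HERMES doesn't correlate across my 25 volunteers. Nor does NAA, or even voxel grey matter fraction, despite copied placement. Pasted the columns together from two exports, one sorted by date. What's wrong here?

Your rows are almost certainly misaligned, so you're comparing different people. Grey matter fraction is the giveaway: it comes from the structural image and voxel position, so with copied placement it should be nearly identical for both sequences.

Go back to the original exports and join them on participant ID, plus session if anyone came twice. Check for duplicates, missing scans and inconsistent IDs, such as dropped leading zeros, and confirm that you get 25 matched pairs. If an export has no IDs, recover them from the filenames or processing log. For a quick test, sort the two grey matter columns independently in a scratch copy. Nearly identical lists point to the same people in a different order.

After the join, grey matter fraction should sit on the identity line. If it doesn't, trace two or three people back to their raw headers and overlay both voxel masks on their T1, looking for a wrong structural image or a placement that didn't copy.

Once that matches, NAA should correlate better, although its narrow range in healthy people can limit this. Glx may still agree poorly, because estimates from HERMES at TE 80 ms don't necessarily track short-TE PRESS. If so, use PRESS for Glx and don't pool the two. Rerun anything else that used the pasted sheet, since age and group labels may be mismatched too.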